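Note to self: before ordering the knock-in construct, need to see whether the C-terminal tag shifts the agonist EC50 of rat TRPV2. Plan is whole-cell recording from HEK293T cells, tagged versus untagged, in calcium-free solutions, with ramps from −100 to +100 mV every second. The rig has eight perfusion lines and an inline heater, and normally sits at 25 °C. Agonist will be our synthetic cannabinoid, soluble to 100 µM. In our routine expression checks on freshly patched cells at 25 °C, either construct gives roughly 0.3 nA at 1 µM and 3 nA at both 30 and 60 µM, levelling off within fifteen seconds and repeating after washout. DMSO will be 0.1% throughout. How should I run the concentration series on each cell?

The current at 1 µM is about a tenth of the maximum, and 30 and 60 µM give the same response. That suggests an EC50 of a few micromolar, depending on steepness. Going far below 0.3 µM would mostly measure baseline, while approaching 100 µM would risk precipitation without defining the plateau much better.

TRPV2 can sensitise with stimulation, which would make an ascending series depend on its own history. Here, though, fresh cells already reach a plateau, and both small and large responses repeat after washout. Substantial sensitisation should have enlarged the small response, so I see no reason for a priming application. That repeatability, together with calcium-free solutions, also argues against troublesome desensitisation.

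Applications lasting only a few seconds would underestimate the response, while several minutes would invite drift. Settling within fifteen seconds makes thirty a comfortable allowance. Strong heating would add another activating stimulus, and 25 °C already gives a full curve, so the heater offers no advantage. Constant DMSO should not distort the comparison, and one ramp per second follows these kinetics adequately.

Current size deserves some care. At 3 nA, an uncompensated 5 megohms would lose 15 mV, compressing the top of the curve. Similar amplitudes make that error similar between constructs, but it is easily reduced.

I would run one cumulative ascending series per cell at 25 °C, using the eight lines for vehicle and 0.3, 1, 2, 4, 10, 30 and 60 µM, for thirty seconds each, followed by washout. I would average the last five ramps at +60 mV, subtract the vehicle current, fit each cell separately and compare log EC50 values across cells. My two precautions would be to keep series resistance low and about 80% compensated, and to interleave the constructs on each recording day. I am fairly confident that this will reveal any shift large enough to affect the decision to order the construct.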